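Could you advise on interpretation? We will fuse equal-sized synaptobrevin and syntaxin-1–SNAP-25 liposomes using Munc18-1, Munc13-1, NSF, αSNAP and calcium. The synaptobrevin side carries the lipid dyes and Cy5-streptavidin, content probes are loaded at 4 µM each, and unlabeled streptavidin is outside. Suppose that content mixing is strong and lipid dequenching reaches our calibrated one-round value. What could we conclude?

You would be relying on one configuration, and precision within a configuration says little about what happens outside it. A drug's apparent slowing of aging, for instance, can be highly significant in one mouse cohort and fade in the next.

The danger here would be a reaction whose signals depend on which population holds which probes. That happens when synaptotagmin-1 C2AB drives these SNAREs: reversing the probes can greatly weaken both readouts, so both orientations must be run on matched liposomes.

But you are using Munc18-1, Munc13-1, NSF and αSNAP together, and that efficient reaction gives nearly the same signals either way round. Your external streptavidin excludes leakage, and your lipid signal is calibrated. Read the result in the usual way, as efficient fusion amounting to roughly one round.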